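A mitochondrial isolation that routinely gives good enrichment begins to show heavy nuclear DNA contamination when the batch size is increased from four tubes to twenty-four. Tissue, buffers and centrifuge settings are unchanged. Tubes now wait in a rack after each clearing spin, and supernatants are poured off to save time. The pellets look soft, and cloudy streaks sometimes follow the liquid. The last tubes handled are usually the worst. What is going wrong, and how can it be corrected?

The nuclear pellets are loosening while the tubes wait, and pouring carries them into the supernatant. The cloudy streaks are that material, and the last tubes are worst because they stand longest.

Work in staggered groups of four to six, keeping everything cold. Pipette off each supernatant as soon as the rotor stops, leaving the bottom 10 to 20% behind. Repeat the clearing spin in a fresh tube before collecting mitochondria, and respin any tube that has waited or streaks.

To confirm the fix, compare the first and last tubes by mitochondrial versus nuclear qPCR. If late tubes remain worse, nuclei may be breaking in the waiting homogenates, so homogenize each group just before spinning. Contaminated pellets that haven't been lysed can often be rescued by gentle resuspension and another clearing spin.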